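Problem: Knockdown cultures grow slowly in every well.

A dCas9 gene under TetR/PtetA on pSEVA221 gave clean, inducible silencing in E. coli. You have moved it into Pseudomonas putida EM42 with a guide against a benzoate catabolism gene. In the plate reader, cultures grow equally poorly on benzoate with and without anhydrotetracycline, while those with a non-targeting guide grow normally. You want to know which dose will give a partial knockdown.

Likely cause: dCas9 may be on already. A Tet cassette that is tight in E. coli can be almost fully active in uninduced P. putida, even at low copy number. Induction is then about 1-fold, and lowering the dose achieves nothing.

Check: Replace dCas9 with GFP, keeping the cassette and backbone identical. Grow both species with zero or 0.5 µM anhydrotetracycline, alongside empty-vector cells. Read fluorescence per unit of optical density at zero, one and two hours, then calculate (induced − empty)/(uninduced − empty). Never use uninduced wells as the blank, since that would subtract the expression you are looking for. Bright wells with a ratio near one indicate constitutive expression, which overlapping bright peaks on a cytometer will confirm.

Remedy: Replace or retune the regulator, and titrate only once the two states separate.

Limits: This failure is unexplained and rests on one cassette in one strain lineage. Results elsewhere are mixed, and some cassettes with the same name are inducible in P. putida, so test yours before rebuilding it.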